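A hasty reader would take falling fluorescence to mean weaker binding. When soap-like compounds push a fluorescent probe off bacterial surface lipids, the signal rises with dose and then drops, probably because clusters of compound and lipid trap and dim the probe. More generally, adding more of a self-associating substance can reduce the very response it produces.

Exercise

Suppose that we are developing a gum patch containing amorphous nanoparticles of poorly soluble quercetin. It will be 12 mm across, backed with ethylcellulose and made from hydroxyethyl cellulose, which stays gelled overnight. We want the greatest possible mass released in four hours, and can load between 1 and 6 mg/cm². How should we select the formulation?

Solution

Quercetin also tends to leave solution when concentrated, so its response may have a peak. Loading corresponds to dose and release to fluorescence, but here a decline would mean real loss of delivery. Picking the fullest patch could give us the weakest one.

Amorphous curcumin nanoparticles in slowly disintegrating hydroxypropyl methylcellulose can release less total drug at higher loading, probably through precipitation inside the gel. A faster-disintegrating starch restores release, while a different plasticizer or additives useful at low loading do not. For quercetin this remains a suspicion. Test 1, 2, 4 and 6 mg/cm², recording disintegration time and milligrams released into enough medium to dissolve the whole dose. If released mass falls, try hydroxypropyl starch at those loadings before adjusting minor ingredients.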